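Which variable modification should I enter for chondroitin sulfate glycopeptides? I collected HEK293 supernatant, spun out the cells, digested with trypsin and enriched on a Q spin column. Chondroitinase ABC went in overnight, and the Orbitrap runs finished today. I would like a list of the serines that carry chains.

Enter a series: 993.2809 Da for the hexasaccharide, plus zero to four increments of 379.1115 Da, allowing 79.9568 Da per sulfate. Q columns retain nucleic acids even from spun medium, and these inhibit chondroitinase. Octasaccharides (1372.3924 Da unsulfated) may therefore dominate, escaping a hexasaccharide search.

Better still, treat desalted eluate with benzonase in magnesium-containing buffer at pH 8.0 for two hours at 37 °C. Follow with heat inactivation, ultrafiltration and finally chondroitinase. The effect has not been widely tested, so keep one portion without nuclease to see how much your remnants shift.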